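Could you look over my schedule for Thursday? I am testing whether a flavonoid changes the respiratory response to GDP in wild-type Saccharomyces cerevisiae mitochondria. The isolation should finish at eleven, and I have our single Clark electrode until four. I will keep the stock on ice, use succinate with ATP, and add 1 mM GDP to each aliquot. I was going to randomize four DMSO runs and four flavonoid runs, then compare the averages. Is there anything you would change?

Randomizing all eight runs is the standard defense against gradual aging, but it cannot balance something that happens only once. Your earliest aliquot may reach around 2.3 times its baseline with GDP, whereas later ones reach around 1.25 times and stay there for hours. Whichever group draws slot one gets an increment about five times the rest. With four runs per group, that doubles its mean even if the flavonoid does nothing.

I would arrange Thursday this way.

1. Keep the conditions at 2 mM ATP, 5 mM succinate, 2 mM magnesium and 10 mM phosphate. Put ATP in ahead of succinate for a steadier baseline, and leave out anything that blocks phosphorylation.
2. At eleven, record GDP on an untreated aliquot. Commit now to presenting this as a separate result, and write down the preparation's age at every run.
3. Start DMSO runs 15–30 minutes afterward. Take each response as the rate with GDP less the rate just before it. Move on when two consecutive values are as close as your electrode's replicates normally are.
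4. Run balanced blocks, such as DMSO, flavonoid, flavonoid, DMSO, and average only these. Expect increments near 50 nmol O/min/mg, and use their scatter to decide whether four per group is enough.
5. Follow the blocks with one more DMSO run to verify stability. If you doubt the mitochondria, add 1 mM ADP after the GDP and look for about twice the baseline rate.
6. Leave any oligomycin or carboxyatractyloside check until the very end. Either should remove the stimulation, so carryover would spoil subsequent runs.

Please do not replace step 3 with a lunch break, because the effects of waiting and of run order have not been disentangled. My numbers also come from just one laboratory's wild-type strain, so your own DMSO repeats are the real test.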